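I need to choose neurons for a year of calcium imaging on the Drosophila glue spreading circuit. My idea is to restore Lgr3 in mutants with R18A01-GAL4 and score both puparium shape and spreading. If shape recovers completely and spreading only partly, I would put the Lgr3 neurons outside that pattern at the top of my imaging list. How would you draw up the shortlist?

That rule could send you after the wrong cells. R18A01-GAL4, made from Lgr3's own enhancer, abolishes glue spreading in some otherwise normal animals while sparing shape, so partial rescue need not mean that neurons are missing.

Score both traits separately in driver-only animals and their driver-free siblings. If carriers alone show the defect, repeat the rescue with R48H10-GAL4 and no R18A01 construct, checking that driver alone too. It restores both traits fully. Although it labels additional cells, start your imaging with the six thoracic Lgr3-positive neurons that the two drivers share.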